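A new peak, near 96 kDa, appears when plasma frozen for many months is separated by size. It contains apolipoprotein F that has slipped off low-density lipoprotein. Measuring only the bound protein therefore attributes to the donor a shortage created in the freezer. Any loss during holding can be misassigned in this way.

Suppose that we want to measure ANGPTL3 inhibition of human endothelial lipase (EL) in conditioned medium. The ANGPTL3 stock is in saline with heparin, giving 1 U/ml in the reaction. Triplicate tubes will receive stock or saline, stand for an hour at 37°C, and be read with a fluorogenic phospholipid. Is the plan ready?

Here too, something unstable is held before measurement, and whatever vanishes will be blamed on the factor under study. Active EL corresponds to the bound protein, and the warm hour to the freezer, although no new peak reveals the loss.

Limited evidence shows that this much heparin shortens EL's half-life from about 25 to 15 minutes, by an unknown mechanism. Expect 6% remaining against 19%, which resembles nearly 70% inhibition, although the same dose actually blocks ANGPTL3.

The plan needs changing. Obtain heparin-free ANGPTL3, and run EL with neither addition, each separately, and both. Include samples at 10, 20 and 30 minutes, and compare each ANGPTL3 tube only with a control matched for heparin and time.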